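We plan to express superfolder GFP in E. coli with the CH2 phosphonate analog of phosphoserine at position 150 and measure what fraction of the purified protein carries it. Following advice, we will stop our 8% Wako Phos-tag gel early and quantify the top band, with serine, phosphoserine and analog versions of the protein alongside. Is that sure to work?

Yes, you can rely on the separation for this protein, site and gel. The procedure follows from how the bands form.

Each form travels at its own rate, so gaps grow with time. The analog's higher second pKa suggests that it should trail serine only slightly and need a long run. In fact, it moves far more slowly than both the serine and phosphoserine forms. Its gap therefore opens while those two are still a single band.

Call the three amounts A, P and S. At that early stage, the upper band contains A, and the lower contains P + S, plus any GFP with another ordinary residue at the site. You want A divided by the total, so splitting the lower band adds nothing:

Incorporated fraction = upper / (upper + lower).

The exact timing is less assured, so start at 25 mA for 100–120 minutes and judge it by your standards. Mobility also cannot prove a residue's identity, so confirm that by tandem mass spectrometry. Go ahead with the short run and score the band level with the analog standard.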